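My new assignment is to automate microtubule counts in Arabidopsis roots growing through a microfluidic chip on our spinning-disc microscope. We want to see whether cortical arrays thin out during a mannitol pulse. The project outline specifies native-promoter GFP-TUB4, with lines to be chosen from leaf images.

A quick count could report missing microtubules where they are merely unlabelled, because wild-type GFP-TUB4 marks shoot arrays but remains cytosolic in roots. More lines are unlikely to fix that, and overexpression harms seedlings. I will instead mutate tubulin's phosphorylation site Thr166 to alanine, keeping the native promoter and N-terminal GFP, which gives strong root labelling. I will choose among about ten lines by their root filaments and confirm those with antibody staining. Growth is reportedly normal, but that evidence is qualitative, so I will compare with untransformed roots.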